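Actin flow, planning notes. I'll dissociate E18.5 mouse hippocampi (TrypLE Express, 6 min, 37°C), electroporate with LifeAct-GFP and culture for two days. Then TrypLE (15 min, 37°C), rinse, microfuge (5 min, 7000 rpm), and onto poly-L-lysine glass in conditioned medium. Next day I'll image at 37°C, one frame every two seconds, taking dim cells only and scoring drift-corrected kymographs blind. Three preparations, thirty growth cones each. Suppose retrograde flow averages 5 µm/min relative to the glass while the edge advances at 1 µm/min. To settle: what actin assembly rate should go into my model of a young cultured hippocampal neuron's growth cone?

Actin added at the tip has to both replace the network moving backwards and extend the edge. Since you measure both movements relative to the glass, net assembly is their sum. The question is whether your handling makes these growth cones unrepresentative.

Replating is the main candidate. TrypLE clips surface adhesion proteins, detachment strips off neurites, and 7000 rpm is roughly 3,000–5,000 g in a typical microfuge, much harder than neurons need. That may cost you cells, and a gentler spin would do. To change your number, however, the injury would have to persist in survivors that have had a day to replace surface proteins and build new growth cones in conditioned medium. Neurons plated once also regrow after protease treatment and loss of their processes. An advancing edge with flow of 5 µm/min is ordinary behaviour for young hippocampal neurons, so a large lasting effect is unlikely.

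LifeAct can compete with cofilin and stabilize filaments, but this depends on expression level, and choosing dim cells should keep it small. Poly-L-lysine holds cells electrostatically and engages integrins less than laminin does, which can shift the balance between flow and advance. That defines the culture condition you are modelling, and the sum still holds because you measure both terms. The network moves about 0.17 µm per frame, which is readily followed on kymographs.

Use 6 µm/min, or 100 nm/s, as the net assembly rate at the leading edge for young hippocampal growth cones on poly-L-lysine at 37°C, taking flow and advance along the same axis. If the model needs molecular units, 2.7 nm per subunit gives about 37 subunits per second for a filament pointing along that axis. For oblique filaments, divide by the cosine of their angle to it.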